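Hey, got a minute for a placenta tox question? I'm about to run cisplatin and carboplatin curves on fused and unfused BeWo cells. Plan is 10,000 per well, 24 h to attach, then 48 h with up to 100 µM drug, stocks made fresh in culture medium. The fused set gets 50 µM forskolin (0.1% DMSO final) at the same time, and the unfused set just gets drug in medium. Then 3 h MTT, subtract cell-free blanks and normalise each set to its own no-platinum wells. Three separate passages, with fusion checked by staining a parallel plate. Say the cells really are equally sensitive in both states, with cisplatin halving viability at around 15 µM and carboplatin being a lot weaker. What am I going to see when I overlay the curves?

Let's follow the platinum first. DMSO can bind it through sulfur, which is why cisplatin stocks in neat DMSO lose activity. Your drug, though, starts in medium and only meets about 14 mM DMSO, a thousandth of the neat concentration. Roughly 100 mM chloride keeps reactive aquated cisplatin scarce, and cells are taking up drug from the outset. Doubling your IC50 would require losing about half the effective exposure. Some loss over 48 hours is plausible, but I'd expect a small shift at most, and carboplatin's chelate makes it slower to react.

Now take the cell's view. It meets forskolin and platinum together, and fusion takes roughly one to three days, so it collects much of its damage while still unfused. Platinum may also hinder fusion, which a forskolin-only staining plate would miss. With the equal sensitivity you're assuming, this won't separate the curves, but it could hide a real difference. Forskolin's effects on baseline growth and MTT signal should largely be handled by normalising each set separately.

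You should see nearly overlapping curves, with both cisplatin curves crossing 50% around 15 µM. Both carboplatin curves will sit well to the right and may never reach 50%, in which case report the IC50 as above 100 µM. Add 0.1% DMSO to the unfused wells to match the vehicle, and describe the comparison as exposure during fusion. If you want to make a claim about established syncytium, give forskolin for 48 hours before adding platinum.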